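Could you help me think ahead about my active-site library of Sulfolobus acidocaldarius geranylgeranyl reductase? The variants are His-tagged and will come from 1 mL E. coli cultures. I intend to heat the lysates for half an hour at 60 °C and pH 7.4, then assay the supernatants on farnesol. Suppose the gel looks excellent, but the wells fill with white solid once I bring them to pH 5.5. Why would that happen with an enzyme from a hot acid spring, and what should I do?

Preparations of this reductase made that way can largely precipitate at pH 5.5, and the reason is unknown. All we have is a passing observation. Heating might subtly damage the enzyme. Alternatively, leftover E. coli proteins and nucleic acids might come down in acid, carrying the enzyme along or making up much of the solid themselves. Your gel only describes what was dissolved at pH 7.4.

You needn't resolve the cause, because unheated metal-affinity purification gives active reductase with no detectable precipitation at pH 5.5.

Pass each filtered lysate through a 20 µL cobalt resin tip for five pipetting rounds, and wash. Elute in 80 µL of 10 mM PBS, pH 7.4, with 25 mM EDTA and 50 mM NaCl. Add 75 µL of eluate to 18.5 µL of 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid, pH 4.0. Start with 6.5 µL of 1 M dithionite, which gives pH 5.5, and incubate for an hour at 37 °C. Run the library this way, without the heat step.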